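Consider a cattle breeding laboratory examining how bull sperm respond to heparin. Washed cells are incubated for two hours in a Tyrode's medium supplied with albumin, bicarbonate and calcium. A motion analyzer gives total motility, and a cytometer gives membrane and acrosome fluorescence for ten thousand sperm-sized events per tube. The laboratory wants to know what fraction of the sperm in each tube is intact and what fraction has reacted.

Begin with how a sperm becomes an event. A tube contains motile cells M, immotile but intact cells I, and dead cells D, as fractions summing to one. True integrity is M + I, which cannot be less than motility.

Under capacitating conditions, some fraction a of the motile cells adheres head to head and falls outside the gate. If the others remain free, then:

Observed integrity = (M + I − aM)/(1 − aM).

Dead cells are thus overrepresented by 1/(1 − aM), and their frequently missing acrosomes inflate the reacted total. Collecting more events cannot help. Integrity may read 20–30 points low in stallions, although the size in bulls must be established locally.

The remedy is to bring a to zero. Since separating cells damages membranes, their status must be permanently marked beforehand. This dictates the sequence, with incubations at room temperature away from light.

1. Reserve an aliquot and measure total motility.
2. Make a roughly twentyfold dilution to one million sperm in 1 mL of Dulbecco's PBS containing calcium and magnesium.
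3. Mark damaged cells with 1 µL of fixable red amine-reactive dye for 30 minutes.
4. Preserve them with 145 µL of 16% paraformaldehyde, refrigerating no longer than six hours.
5. Centrifuge, wash in 1 mL of calcium- and magnesium-free PBS with 2 mg/mL BSA, and recentrifuge.
6. Loosen aggregates in 200 µL of 1% Triton X-100 for 10 minutes.
7. Dilute with 800 µL of the wash solution, pellet, and suspend in 133 µL of Accumax.
8. Apply 10 µL of titrated FITC-PSA (about 37.5 µg/mL final) for 10 minutes, then acquire after adding 200 µL of Accumax.

Count dye-dim cells as intact, PSA-dim cells as reacted, and doubly dim cells as live reacted.

The derivation also supplies the check. With a at zero, integrity minus motility equals I, so it should be about zero or above. A clearly negative value warrants microscopy for residual aggregates.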